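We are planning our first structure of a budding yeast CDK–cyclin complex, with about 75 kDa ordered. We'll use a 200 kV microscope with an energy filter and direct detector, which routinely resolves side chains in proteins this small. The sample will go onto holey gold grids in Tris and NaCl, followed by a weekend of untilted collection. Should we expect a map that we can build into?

Most people would question the voltage, but your instrument already handles proteins of this size. I am less sure of your assumption that the specimen will show itself from all sides. Proteins in a freshly blotted film sometimes adopt almost a single orientation, probably because one patch favours the air–water boundary. No detector can supply the angles that are then absent.

Other small CDK–cyclin complexes can behave this way in simple buffers. Yeast surfaces differ, so for yours it is a suspicion. If it holds, expect a map that looks crisp from one direction and smeared from the side, perhaps with a flattering overall resolution. You could lose the weekend and blame the microscope.

Find out with a short screen, and have a remedy in the same freezing session. Dilute to 0.4 mg/mL, split the sample on ice, and give one half 200 µM of the 21-residue, lysine-rich additive peptide that resembles the cyclin B1 amino terminus. Don't assume that a similar peptide will do. This one can enable roughly 2.3 Å at 300 kV with very large datasets, but the evidence is narrow and promises nothing for your setup. Run at least 500 movies from each half through 3D refinement, rather than counting on tilt to rescue things later. Spend the weekend on a grid with broad coverage and unstreaked density, choosing the untreated one if it already passes.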